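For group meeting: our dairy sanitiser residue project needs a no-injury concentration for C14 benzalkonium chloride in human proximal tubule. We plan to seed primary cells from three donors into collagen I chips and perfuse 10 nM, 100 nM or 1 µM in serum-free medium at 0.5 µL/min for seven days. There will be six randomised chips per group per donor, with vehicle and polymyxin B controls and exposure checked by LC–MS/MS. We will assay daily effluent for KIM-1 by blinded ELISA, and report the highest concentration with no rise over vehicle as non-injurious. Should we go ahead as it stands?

We are trying to claim that nothing happened, so we need to ask how an injured tubule could pass our test. Losing the compound is one way, because a cationic surfactant with a fourteen-carbon tail will stick to tubing and chip walls, particularly at 10 nM without serum. Our LC–MS/MS already addresses that, since we can report the concentration actually delivered.

A detergent might also strip membranes or upset the ELISA. However, 1 µM is only about 0.4 mg/L, far below micelle formation and well below the detergent content of ordinary assay buffers, so interference seems unlikely. Sample volume is comfortable too, with 720 µL per chip each day, and three donors with six chips per group give us a reasonable view of variation.

The harder issue is what benzalkonium does inside cells. As a lipophilic cation it can accumulate in mitochondria and inhibit respiration at concentrations well below those that dissolve membranes. Proximal tubule cells take up organic cations, and we will be supplying fresh compound for a week, so our top dose could plausibly do this. Effluent KIM-1 depends on living cells making the protein and shedding it, and cultured primary cells already release some at baseline. Cells that are short of energy, or gradually detaching, may release the same amount or less. Our rule would then score a damaged chip as uninjured. Daily sampling helps catch a brief peak, but only if there is one. Polymyxin B shows that the chips can respond to polymyxin, without showing that this different insult raises the same marker.

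We should go ahead with one change, which is to finish the existing chips on day seven with a nuclear count followed by an ATP assay. We will call a concentration non-injurious only if both are preserved and KIM-1 stays near vehicle, neither rising nor falling. A false negative is a risk and may never materialise, but we are confident that KIM-1 alone could not exclude it.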